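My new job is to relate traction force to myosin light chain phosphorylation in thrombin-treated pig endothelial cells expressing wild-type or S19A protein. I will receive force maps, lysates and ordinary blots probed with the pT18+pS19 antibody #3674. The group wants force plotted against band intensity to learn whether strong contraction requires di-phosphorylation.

My horizontal axis would mix two states. On blots, this antibody also detects S19A phosphorylated at T18 alone, so I could credit force to a second phosphate that the mutant lacks.

I will rerun the lysates on Phos-tag gels, which separate by phosphate number, and probe for total light chain and with #3674. I also need stimulated vector cells to locate endogenous protein, and T18A/S19A to confirm that the mutant signal requires T18. I will plot force against the one-phosphate and two-phosphate fractions separately, taking both from the total light chain blot.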